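A sucrose step gradient is meant to separate membranes by density. Standard plant recipes catch vacuole membrane on top of a light layer, but in Salicornia bigelovii shoots most would pass through, possibly because it is rich in protein.

A start-codon table is meant to predict expression in E. coli. Compiled on one gene, it can misorder the same codons on another, probably because RNA structure and neighbouring starts differ. Both tools treat their original material as universal.

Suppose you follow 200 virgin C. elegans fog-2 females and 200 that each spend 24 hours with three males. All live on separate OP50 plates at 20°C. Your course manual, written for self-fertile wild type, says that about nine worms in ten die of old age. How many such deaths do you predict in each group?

Once again a calibration has changed subjects, so its prediction will resemble the old ones.

| Rule | Built on | Applied to |
|---|---|---|
| Membrane floats | Familiar plants | A succulent |
| Codon ranking | A reporter | Another gene |
| 90% retained | Hermaphrodites | Females |

The manual's 180 may be double the truth, though that size is a fact about worms. Virgins rarely desiccate, but over half can undergo vulval rupture, whose cause is unproven. Mating nearly abolishes rupture, while internal hatching can remove half.

Predict 80–90 per group, and size cohorts by dividing the deaths required by 0.40–0.45. Laboratories' findings are mixed, so test that fraction on a pilot scored by cause until none survive.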